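A hasty reader takes a PCR band of the right size as proof that a plant's gene has been replaced. Yet the introduced DNA can rebuild the same junction and settle elsewhere in the genome, so only the offspring can confirm replacement.

Likewise, an antibody signal near 50 kDa from unreduced leaf extract can pass for a disulfide-linked complex. It may be background, probably on the abundant protein Rubisco, arising by an unknown mechanism. In both cases, position is mistaken for identity.

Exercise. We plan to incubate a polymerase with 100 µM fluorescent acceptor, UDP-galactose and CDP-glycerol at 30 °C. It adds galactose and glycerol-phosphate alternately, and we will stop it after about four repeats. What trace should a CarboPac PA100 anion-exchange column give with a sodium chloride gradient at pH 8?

Solution. Here too one coordinate must identify a molecule, and species that coincide on it get counted as one. The acceptor peak corresponds to the ambiguous band, although this coincidence conceals a success. Expect a nearly unmoved peak, suggesting an idle enzyme.

On this column, galactose shortens retention and glycerol-phosphate lengthens it, so even five repeats can almost cancel despite their charge. Mix the quenched reaction with an equal volume of 2 M sucrose and run it on a 25% polyacrylamide gel beside unreacted acceptor. Image the tag, stain with Alcian blue and silver, and look for an acceptor-dependent ladder. Keep the column for single transfers or longer polymers.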